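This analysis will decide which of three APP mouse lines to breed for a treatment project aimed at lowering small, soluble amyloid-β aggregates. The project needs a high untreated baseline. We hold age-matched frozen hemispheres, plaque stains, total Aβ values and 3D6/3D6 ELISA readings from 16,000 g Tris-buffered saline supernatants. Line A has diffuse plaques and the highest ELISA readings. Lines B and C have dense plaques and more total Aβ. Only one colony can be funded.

The decision will rest on aggregates remaining after 100,000 g. The existing readings probably include diffuse plaque fragments dispersed by homogenisation, whereas dense cores mostly sediment. If line A aggregates its Aβ rapidly, it could combine a large extractable reservoir with few small oligomers. Selecting it now could commit us to the line with the least treatment target.

1. We will fix the preparation as bead homogenisation at 1:5 in Tris-buffered saline, followed by one hour at 16,000 g and 4 °C. Published rankings will count only if buffer, spin and antibodies are comparable.
2. We will record plaque compactness for each animal. We provisionally expect A to lead at 16,000 g and B or C to lead at 100,000 g.
3. We will split each supernatant, spin one part at 100,000 g and assay both in dilution series. The dilution-corrected concentrations, C16 and C100, give the sedimentable share, 1 − C100/C16.
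4. We will rank lines in each fraction by supernatant volume multiplied by the dilution factor that reaches our target signal, scaled to equal tissue mass. If the rankings disagree, the 100,000 g ranking will decide the colony. Total Aβ will not decide it.
5. We will handle extracts with a high sedimentable share as suspensions. Homogenisation will stay constant, and the 16,000 g portion will be mixed during dispensing without further clarification. We will compare first and last aliquots, and fresh and frozen ones.
6. We will repeat the ranking if the antibody changes, because recognition of these aggregates may change with it.

Evidence for the reversal is narrow, and release from diffuse plaques remains a plausible explanation. We will therefore use animals of the planned endpoint age and let our paired measurements overrule our expectation. Long-term storage stability will be tested separately.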